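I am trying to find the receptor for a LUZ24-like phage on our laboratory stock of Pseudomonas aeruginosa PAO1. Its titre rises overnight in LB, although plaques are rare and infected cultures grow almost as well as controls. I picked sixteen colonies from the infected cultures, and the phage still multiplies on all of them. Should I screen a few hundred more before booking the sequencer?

More picking will mostly give you more sensitive cells. Related phages bind the polysaccharide Psl, and exponential cells in LB display roughly a tenth as much as cells in minimal medium. Poorly killed parents can then swamp any mutants.

First find conditions that clear the parent. Start at 10⁵ CFU/mL in LB and in MOPS minimal medium with 20 mM acetate, calcium and iron, with and without one phage per cell. Follow optical density for 24 hours at 37°C. Divide each infected curve's area by its control's, and choose a medium with a low ratio and visible clearing. Use exponential cells, because overnight LB cells carry plenty of Psl and can mislead you.

Keep that medium for precultures, selection, purification and retesting. Challenge 10⁴–10⁵ cells per well with 10⁸ PFU for 36–48 hours. Streak independent survivors three times, confirm resistance and sequence them with the parent. Verify that adsorption is lost and that complementation restores binding and plaquing.

The link to Psl abundance is correlational and labs report mixed results, so let your own curves decide.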